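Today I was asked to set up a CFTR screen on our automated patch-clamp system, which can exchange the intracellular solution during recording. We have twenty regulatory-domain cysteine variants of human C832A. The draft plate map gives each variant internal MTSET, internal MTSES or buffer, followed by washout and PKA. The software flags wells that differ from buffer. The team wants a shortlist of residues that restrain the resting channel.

What would an irrelevant variant do on this plate? It would probably get flagged. Internal perfusion reaches the same face as the bath of an inside-out patch, and C832A itself responds there. I should expect MTSET to raise its current two- to threefold, with or without PKA, and the pre-PKA gain to outlast washing. Buffer wells cannot reveal that this comes from the parent.

So my main change is to put reagent-treated C832A on every plate. All test wells will get at least three minutes in 1 mM ATP, MTSET starting at 50 µM until stable, an ATP wash, and then 75 nM PKA.

I will divide leak-corrected current after MTSET by the ATP baseline and flag only variants significantly above the parent. Convincing sites might exceed tenfold, but I won't hard-code that. Because baselines will be tiny, I will also express post-MTSET current as a fraction of the final PKA current.

The variant MTSES wells can go. Even 50 µM irreversibly suppresses the parent, leaving a poor reference. Other groups' results are mixed, so I will first pilot both reagents on C832A alone.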